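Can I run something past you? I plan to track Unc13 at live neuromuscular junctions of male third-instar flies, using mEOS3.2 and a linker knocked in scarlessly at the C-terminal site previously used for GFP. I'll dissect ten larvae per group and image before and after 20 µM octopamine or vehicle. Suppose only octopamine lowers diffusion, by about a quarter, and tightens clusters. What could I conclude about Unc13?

On its face, that would mean octopamine makes Unc13 less mobile and packs it more tightly at the synapse. The before-and-after comparison gives each preparation its own baseline, and the unchanged vehicle group accounts for elapsed time, repeated illumination and solution changes.

Could the tag be misleading you? A fluorescent protein can disturb its partner's folding or position, and then you would be watching an abnormal synapse. But yours is a scarless knock-in, so expression stays under native control, and it sits on a linker at a site that has already accommodated GFP, which is about the same size and shape. mEOS3.2 is also engineered to be monomeric, so it has little tendency to pull molecules together. Most importantly, the same tag is present before and after treatment and in both groups. A constant drag or slight change in position could shift your baseline, but to create this result the tag would have to give Unc13 a response to octopamine that it otherwise lacks. Nothing here makes that likely.

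So I'd keep the straightforward reading. With the larva as your unit of replication, you could conclude that 20 µM octopamine acutely reduces the mobility of endogenously expressed Unc13 by about a quarter and compacts its clusters at male larval neuromuscular junctions. That is consistent with Unc13 becoming more tightly confined at active zones.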